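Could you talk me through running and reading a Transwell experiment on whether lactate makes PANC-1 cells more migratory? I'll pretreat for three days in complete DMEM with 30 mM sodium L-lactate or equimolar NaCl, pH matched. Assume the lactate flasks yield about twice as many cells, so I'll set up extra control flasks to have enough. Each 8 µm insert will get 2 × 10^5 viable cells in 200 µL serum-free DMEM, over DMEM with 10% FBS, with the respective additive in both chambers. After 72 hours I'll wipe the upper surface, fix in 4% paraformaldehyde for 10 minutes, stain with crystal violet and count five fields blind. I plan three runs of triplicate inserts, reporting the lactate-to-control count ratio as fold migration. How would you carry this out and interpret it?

Let's write down what ends up under the membrane: the cells that crossed, plus their descendants, minus any that died or detached. For the ratio to measure migration, growth and survival must cancel between the arms. Loading equal viable numbers removes the difference accumulated in the flasks, but only at the moment of seeding.

We already know that lactate gives twice the yield in three days. We then run the inserts for another three days with the same additives, and cells that cross sit in 10% serum. Serum-free medium above offers little protection, because the gradient fades over that time. If the growth advantage persists, early arrivals gain nearly twofold and later arrivals less. With identical motility, we could get a ratio of roughly 1.4 to 2, which is just the size of effect we would hope to report. It makes no difference whether lactate speeds growth or added NaCl slows it.

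We should also consider crowding. If these are 24-well inserts, 200,000 cells is a heavy load, and 72 hours could fill the underside and compress a real difference. We can't correct both effects simply by dividing by two.

As planned, then, we will probably count more cells with lactate, but we can't call that ratio fold migration. I'd keep the pretreatment and matched additives, pilot about 50,000 cells per insert, and stop at roughly 12 to 18 hours, when the same growth advantage contributes only about 10 to 20%. We would plate parallel wells in matching media to measure attachment, survival and cell number over that interval. If we need longer, we would block division in both arms with a mitomycin C dose shown to preserve viability. Then we wipe, fix, stain and count as planned. An increase clearly exceeding the parallel growth ratio, or persisting with division blocked, supports greater migration. One that disappears was probably growth.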